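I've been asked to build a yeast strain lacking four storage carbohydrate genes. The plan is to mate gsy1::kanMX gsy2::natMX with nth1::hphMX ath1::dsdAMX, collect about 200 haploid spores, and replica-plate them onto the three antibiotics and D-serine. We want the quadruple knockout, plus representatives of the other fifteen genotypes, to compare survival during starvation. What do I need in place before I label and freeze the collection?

A dsdAMX plate call can be less dependable than an antibiotic call, with something like one in ten wrong, or even more. That is known from just one marked locus in one cross, so I need to see whether it applies at ATH1. If it does, a tube labelled quadruple could hold a triple, or the reverse.

I can't settle this by counting growers, since opposite mistakes can balance out at 1:1. My two parents also stand for only two of sixteen genotypes.

I'll run PCR for both ATH1 alleles on the parents, 20 growers and 20 nongrowers, spread over the drug resistance patterns. One confirmed disagreement means typing the whole collection and going over the D-serine recipe. I'll try a three-primer reaction first, with primers in the flank, the cassette and ATH1 giving a different band size for each allele.

Forty agreements would put errors below roughly 7.5% with 95% confidence. That is too loose for the strain we'll keep using, so I'll also test each quadruple candidate and freeze it from the culture I typed.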